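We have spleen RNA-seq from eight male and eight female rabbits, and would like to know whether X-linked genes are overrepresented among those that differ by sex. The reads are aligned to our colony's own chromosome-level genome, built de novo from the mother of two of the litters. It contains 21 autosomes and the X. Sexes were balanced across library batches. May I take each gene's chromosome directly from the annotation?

Yes, group the genes by their annotated chromosome and fit the ordinary expression model. Y genes can masquerade as male-biased X or autosomal genes when the genome donor was male and his Y was stitched into other chromosomes. Your donor bore litters, so that assembly error is not expected, and a DNA coverage screen for it is unnecessary.

Keep genes with adequate counts in at least eight animals, so that those expressed in just one sex survive. Normalise the libraries and test for sex in DESeq2 or edgeR, including batch and, where the design permits, litter. Call differences at a false discovery rate of 5%.

Next, make a two-by-two table of X versus autosomal genes and sex-biased versus unbiased genes, counting only those you tested and omitting unplaced contigs. Apply Fisher's exact test and report the odds ratio with its confidence interval. Repeat this separately for female-biased and male-biased genes. Most X genes should be expressed similarly in both sexes because of X inactivation, while those escaping it may be modestly higher in females.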